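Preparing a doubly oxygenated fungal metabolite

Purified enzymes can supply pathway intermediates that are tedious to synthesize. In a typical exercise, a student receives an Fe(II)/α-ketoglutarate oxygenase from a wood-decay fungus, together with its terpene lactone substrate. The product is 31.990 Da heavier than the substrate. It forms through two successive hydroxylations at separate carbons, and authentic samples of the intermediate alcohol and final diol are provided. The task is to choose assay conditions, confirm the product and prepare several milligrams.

The conventional iron-supplemented assay suits this task. A gain of two oxygen atoms calls for caution when it may represent an endoperoxide, because excess Fe(II) can sever the O–O linkage and generate an isomer with the same formula. Such enzymes are first tested with only their copurified metal, and extra iron is confined to a parallel reaction. Here, however, the oxygens enter as two separate hydroxyl groups. The product has no peroxide linkage, so the work proceeds normally.

1. Combine 250 µM substrate, 2.5 mM α-ketoglutarate, 4 mM ascorbate and 100 µM FeSO₄ in 50 mM Tris-HCl, pH 7.5. Make the iron stock fresh, since it oxidizes in air. The supplement replaces any metal lost during purification.
2. Add enzyme to about 10 µM and incubate for 2.5 hours at 30 °C. Take intermediate samples to follow the two hydroxylations.
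3. Include a blank without protein to reveal background oxidation. Test the cofactor requirements with one mixture lacking α-ketoglutarate and another containing 1 mM EDTA, remembering that a chelator may fail to remove firmly bound iron.
4. End the reactions with cold acetonitrile and remove the precipitate by centrifugation.
5. Inspect the LC-MS traces at gains of 15.995 and 31.990 Da. Match each peak to its authentic sample by retention time and fragmentation, because mass does not reveal which carbon was hydroxylated.
6. Enlarge the reaction with the iron concentration unchanged, using a shallow, gently shaken solution to supply oxygen. If the intermediate alcohol persists, add fresh enzyme.
7. Extract and purify the diol, then confirm that its NMR spectra agree with those of the reference.

With the product's identity secured in this way, conditions can be adjusted simply to give the best yield of diol.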